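Raising calcium from 5 to 30 mM strengthens the binding signal of oxidised mannan, a modified yeast polysaccharide, with an immune protein. Natural mannan's signal stays put. The reason is uncertain, but testing only at 5 mM overstates their difference.

Lung cells derived from stem cells fill a culture about three times sooner than cells from tissue. Equal culture times let them drift, so they are plated later and compared at equal crowding. Both examples show that matching a setting need not match a state.

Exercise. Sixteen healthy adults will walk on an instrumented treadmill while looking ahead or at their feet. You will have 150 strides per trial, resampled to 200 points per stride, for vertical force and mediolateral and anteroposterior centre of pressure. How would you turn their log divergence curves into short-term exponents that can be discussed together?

Solution. Several different signals need one measure, and any common cutoff will favour those whose timing it matches. Like the cultures, they should be compared at equivalent stages. A stride would dilute the vertical slope with plateau while sampling only part of the other rises. Unlike calcium, a longer window cannot simply be given to all, since it adds more plateau.

The bends must be observed, as period does not predict them. Expect about 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral pressure position, and longer for anteroposterior. Compute each curve until level, subtract its starting value, and fit between its first arrivals at 10% and 90% of the maximum. Report that slope per stride. Confirm by eye that it describes the fast phase, since the rule is unsuitable when slow growth dominates.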